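Lung cells grown in air cover themselves with liquid, much deeper in some lines than others. Nanoparticles must pass through it before crossing the cells, so a thin film possibly makes a line look quick at transport.

Likewise, software that locates a small infrared image on a stained slide can prefer a wrong position containing both glass and tissue. Its score counts any regular correspondence as agreement, including tissue lying on glass. In each case, an incidental feature can earn credit meant for something else.

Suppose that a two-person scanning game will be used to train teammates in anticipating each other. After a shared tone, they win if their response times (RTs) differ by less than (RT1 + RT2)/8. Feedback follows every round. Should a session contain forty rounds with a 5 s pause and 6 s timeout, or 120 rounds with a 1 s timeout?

This score also admits an unintended contributor, so those who have more of it can seem more skilled. The uniformity of speeded reactions corresponds to the thin film or the glass: it lets racers win without coordinating. Brisk rounds would invite racing, and apparent mastery might involve no anticipation.

Choose the slower schedule. Unlike cells or slides, however, players choose strategies, so change their incentive too. Replace each RT below 1.6 s with A = (exp(RT) − 1)/2.5, leaving A = RT otherwise, and require the raw gap to be under (A1 + A2)/8. This smoothly narrows fast margins. Announce that speed makes the task harder, withholding formula and breakpoint. Because experience varies among laboratories, check before training that pilot pairs told to race win less than pairs trying to coordinate.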